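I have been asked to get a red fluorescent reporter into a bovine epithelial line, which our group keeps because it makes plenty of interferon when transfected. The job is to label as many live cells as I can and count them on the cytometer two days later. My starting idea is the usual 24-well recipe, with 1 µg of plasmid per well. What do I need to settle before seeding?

That interferon response makes me question the dose. In PC-3 prostate cancer cells, which also react strongly to DNA, tenfold less plasmid at unchanged lipid takes positives from about 40% to about 70%. That holds for Lipofectamine LTX and EF1α-driven GFP, so for my bovine cells a low dose is the best bet but needs checking.

I will put 1, 0.25 and 0.1 µg on one plate, giving every well the full lipid volume, and record percent positive, brightness and viable count. I will adopt the dose that yields the most live cells bright enough to score.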